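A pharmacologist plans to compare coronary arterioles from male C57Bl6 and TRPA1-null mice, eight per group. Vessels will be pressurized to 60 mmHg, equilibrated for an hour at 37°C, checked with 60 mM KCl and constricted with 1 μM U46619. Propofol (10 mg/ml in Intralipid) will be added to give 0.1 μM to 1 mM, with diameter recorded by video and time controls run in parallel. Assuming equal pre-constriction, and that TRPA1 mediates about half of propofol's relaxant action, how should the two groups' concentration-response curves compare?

I start with what the knockout leaves behind. If TRPA1 supplies about half the relaxation, null vessels should still dilate through other routes, such as reduced calcium entry into smooth muscle. With equal pre-constriction, I can compare percentage reversal of U46619 tone directly.

I do wonder about the emulsion. The stock is about 56 mM, so reaching 1 mM puts roughly 1.8% of it in the bath, or about 0.2% lipid. That lipid will retain much of the propofol, making the free concentration well below nominal, and may cloud the video image at the highest dose. However, partitioning is the same for both genotypes, and there is ten times less lipid at 100 μM. To erase the difference, the vehicle would need an effect rivalling propofol's across the active range, which seems unlikely. Giving the time controls matching Intralipid would show both its effect on tone and whether the vessel edges remain trackable.

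I also consider the ceiling on dilation. A vessel cannot relax beyond its passive diameter, so if the remaining mechanisms alone produced full relaxation at 1 mM, the curves would meet there. That could narrow the gap at the top, although lipid binding limits the free drug available, and it would leave the separation at submaximal concentrations intact.

I therefore expect concentration-dependent dilation in both groups, with the curves together near baseline at the lowest doses and separating as propofol takes effect. The TRPA1-null curve should lie below the wild-type curve, showing roughly half the relaxation over the responsive range, for example 30% where wild-type vessels give 60%. Null vessels will need more propofol to reach a given dilation, although the assumption does not fix a particular EC50 shift, and any fitted values would refer to nominal concentrations.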